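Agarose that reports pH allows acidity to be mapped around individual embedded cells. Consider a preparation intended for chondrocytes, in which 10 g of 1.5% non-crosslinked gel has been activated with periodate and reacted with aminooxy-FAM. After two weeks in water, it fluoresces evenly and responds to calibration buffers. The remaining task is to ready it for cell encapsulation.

Such fluorescence comes from two populations, the scarce dye attached to chain ends and the unreacted dye retained in the gel. Both respond to pH, and after two weeks as much as roughly half the signal may still be mobile, distorting maps and exposing cells to free dye.

Removal depends on dissolving the polymer. Protect it from light, rinse with water, acetone and DMSO, and dissolve it completely in 20 mL DMSO. Precipitate with acetone, filter, rinse, and steep the solid overnight in 200 mL acetone. Finish with water and acetone rinses and two days of air-drying. The separate contributions of dissolution and soaking are unknown, so retain both.

Purity is judged within a recast gel by fluorescence recovery after photobleaching, because wash water can miss slow release. Bleach several 10 µm spots and record for 500 seconds, continuing once for 1–2 hours. Calculate R(t) = [I(t) − I₀]/[Ipre − I₀], with Ipre measured before bleaching and I₀ immediately afterward. The plateau estimates the mobile fraction and should be indistinguishable from zero.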